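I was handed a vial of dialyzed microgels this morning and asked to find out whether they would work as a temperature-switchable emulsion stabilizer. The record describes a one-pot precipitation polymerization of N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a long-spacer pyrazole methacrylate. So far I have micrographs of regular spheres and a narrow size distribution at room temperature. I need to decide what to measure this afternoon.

Normally I would trust the feed and expect collapse, although neat spheres cannot prove that VCL went in. That gap matters with fast-reacting, short-spacer pyrazole methacrylamides, which at this loading can give almost pure comonomer particles that ignore heating. But my monomer is a long-spacer methacrylate, and those follow the feed from 5 to 15 mol%. I have no reason to remake the batch with delayed addition. I'll compare hydrodynamic sizes at 20 and 50 °C, run the usual ramp to locate the transition, and cool to check reswelling.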